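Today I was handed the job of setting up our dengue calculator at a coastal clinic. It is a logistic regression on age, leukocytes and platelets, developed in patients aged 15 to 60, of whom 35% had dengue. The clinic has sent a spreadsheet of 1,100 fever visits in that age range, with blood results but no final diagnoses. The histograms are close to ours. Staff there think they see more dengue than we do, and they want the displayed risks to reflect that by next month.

I should get confirmed diagnoses from the clinic before changing the calculator. Recent laboratory records will do if they represent all eligible fevers. Otherwise I will request testing of about 400 consecutive patients, which fixes prevalence to roughly ±5 points.

It is tempting to run expectation-maximisation on the spreadsheet instead. Yet similar histograms cannot tell me that dengue looks identical in both places. If coastal patients arrive a day later with lower platelets, the algorithm may count that as more dengue and amplify the mistake with each pass. Bootstrapping would not expose this bias.

Until results arrive, I will mark the risks as uncalibrated and see whether decisions change across plausible prevalences. The mean prediction is only a placeholder, since it gravitates towards our 35%.

Once I have the measured prevalence π, I will add ln[π/(1 − π)] − ln(0.35/0.65) to each patient's log-odds. Improvement is not guaranteed, so I will check deviance and calibration on held-out confirmed patients, refitting the intercept and slope if necessary. Then we can choose the clinic's own cut-off and schedule a new sample for next season.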